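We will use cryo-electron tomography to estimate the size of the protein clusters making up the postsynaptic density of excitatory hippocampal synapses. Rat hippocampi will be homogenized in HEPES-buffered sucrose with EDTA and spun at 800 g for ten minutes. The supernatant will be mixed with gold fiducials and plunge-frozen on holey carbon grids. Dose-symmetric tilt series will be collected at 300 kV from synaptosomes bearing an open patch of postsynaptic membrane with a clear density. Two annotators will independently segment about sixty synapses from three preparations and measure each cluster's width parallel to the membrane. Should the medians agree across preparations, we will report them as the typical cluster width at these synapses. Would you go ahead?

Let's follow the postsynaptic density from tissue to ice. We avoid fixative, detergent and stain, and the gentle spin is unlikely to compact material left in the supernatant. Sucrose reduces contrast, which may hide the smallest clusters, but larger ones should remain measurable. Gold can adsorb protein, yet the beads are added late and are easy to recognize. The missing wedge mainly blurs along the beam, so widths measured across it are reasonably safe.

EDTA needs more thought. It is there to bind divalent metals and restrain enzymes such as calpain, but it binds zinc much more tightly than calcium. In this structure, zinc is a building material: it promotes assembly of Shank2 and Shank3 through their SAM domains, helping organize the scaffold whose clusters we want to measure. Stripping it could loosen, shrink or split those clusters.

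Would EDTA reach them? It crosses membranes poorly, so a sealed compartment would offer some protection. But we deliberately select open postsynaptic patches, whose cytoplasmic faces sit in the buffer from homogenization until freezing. Exposure need not mean a change in width, however. The scaffold is also held by many contacts that do not depend on zinc, including those between PSD-95 and its membrane partners, and we use no detergent to disturb its anchoring.

Chemistry alone cannot tell us which influence wins, so here we have to rely on what has been measured experimentally. In hippocampal terminals frozen directly from sucrose with EDTA, clusters on open patches have about the same width as those in sealed compartments and intact synapses. The evidence is not extensive, but it applies to our kind of buffer. Where open patches do go wrong is in the spacing between the two membranes, which can be distinctly enlarged for reasons that remain unsettled. If we wanted cleft width, we would check for that by measuring sealed terminals from the same supernatant.

Our measurement runs parallel to the membrane, within the density, and does not depend on that spacing. I would keep the buffer and go ahead as planned, reporting the median as the typical cluster width provided our three preparations agree.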